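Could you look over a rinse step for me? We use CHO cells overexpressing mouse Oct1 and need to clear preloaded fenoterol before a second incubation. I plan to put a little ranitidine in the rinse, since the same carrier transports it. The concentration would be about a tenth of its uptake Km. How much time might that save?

It could cost you time. An incoming substrate can inhibit efflux, possibly by accumulating inside. With human OCT1, retention can roughly double within two minutes, even well below the partner's Km. Neither low external occupancy nor unchanged fenoterol uptake would rule this out.

That size may not transfer to your species or pair, so test it. Preload for 60 minutes, wash twice, and rinse with or without ranitidine. Measure cellular fenoterol at 0, 0.5, 2, 5 and 10 minutes, including empty-vector controls. Adopt ranitidine only if treated-to-buffer ratios fall reproducibly below one.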